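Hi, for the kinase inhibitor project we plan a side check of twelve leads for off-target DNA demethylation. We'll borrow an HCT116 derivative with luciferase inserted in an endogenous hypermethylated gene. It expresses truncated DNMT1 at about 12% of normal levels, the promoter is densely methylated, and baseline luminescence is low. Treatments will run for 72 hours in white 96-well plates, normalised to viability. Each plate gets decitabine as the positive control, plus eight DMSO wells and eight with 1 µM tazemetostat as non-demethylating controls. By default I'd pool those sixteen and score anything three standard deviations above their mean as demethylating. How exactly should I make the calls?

The calls depend on whether all sixteen control wells sample the same baseline. Tazemetostat inhibits EZH2 and does not directly demethylate DNA, but luciferase reports transcription, however it arises. In ordinary HCT116 cells, dense promoter methylation would generally keep a gene silent despite EZH2 inhibition. Here, with DNMT1 truncated and at about 12% of normal, methylation maintenance is weakened and silencing may rely partly on Polycomb. Dense methylation and low baseline light do not exclude that dependence, so tazemetostat could activate the reporter, although the size of any response is unknown.

Pooling would carry that response into both the mean and the standard deviation. For illustration, if DMSO reads 1 and tazemetostat reads 5, the pooled mean is 3 and the standard deviation is about 2 even without well noise. The threshold becomes about 9, and a lead producing a real sixfold induction is called negative.

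Plate differences are handled by having controls on each plate, and decitabine shows whether 72 hours permits a response. Viability normalisation corrects for moderate cell loss, although ratios from severely toxic wells are unreliable, and arrested cells cannot reveal passive demethylation. A kinase inhibitor could also raise the signal through chromatin changes, signalling or luciferase stabilisation, so light alone cannot establish methylation loss.

Pooling therefore risks hiding real hits and should be dropped. On each plate with a clear decitabine response, set the threshold at the mean plus three standard deviations of the eight viability-normalised DMSO wells, and report tazemetostat separately. Score leads reproducibly above that threshold as reporter activators, and call them demethylating only if bisulfite sequencing shows reduced methylation at the promoter.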